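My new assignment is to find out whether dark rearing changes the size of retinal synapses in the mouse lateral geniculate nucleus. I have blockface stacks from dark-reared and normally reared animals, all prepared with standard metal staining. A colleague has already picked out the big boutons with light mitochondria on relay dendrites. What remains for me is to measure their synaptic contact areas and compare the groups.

Retinal boutons share their size range, and sometimes their light mitochondria, with the dendritic terminals of interneurons, the F2 boutons. My colleague's selection is therefore only putatively retinal. If the groups contain different proportions of F2 boutons, mean contact area could differ without any retinal synapse having changed.

So identity comes before measurement. I'll drop the size requirement and review everything pale or ambiguous, with rearing condition hidden. Any bouton that makes a synapse and also receives one anywhere on its surface goes out as F2. So does any that traces back to a dendrite with presynaptic sites. I'll keep those on axons whose mitochondria stay pale, and flag unclear cases. Then I'll compare areas animal by animal, within dendrite type, with and without the flagged boutons.

The evidence for this overlap is limited and inconsistent across labs, so I can't borrow a correction factor. I'll record how many pale boutons turn out to be F2 in each group to see whether it matters here.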